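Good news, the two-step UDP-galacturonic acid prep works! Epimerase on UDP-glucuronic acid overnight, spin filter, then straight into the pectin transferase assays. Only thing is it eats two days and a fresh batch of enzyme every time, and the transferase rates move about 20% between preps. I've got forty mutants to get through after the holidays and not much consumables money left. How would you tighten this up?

I'd make one large batch for all forty mutants, quantify it and freeze it in aliquots. The 20% probably reflects varying conversion, since the epimerase gives an equilibrium mixture and may not always reach the endpoint.

1. Work out the total for mutants, replicates and controls, then add 50%. Forty mutants in triplicate at 25 microlitres and 1 mM need only 3 micromoles of UDP-galacturonic acid before extras.
2. Run a small pilot to find the least enzyme that reaches a stable product ratio overnight, then scale up with one enzyme prep.
3. Remove the enzyme with one larger spin filter, rinsed beforehand, and pool everything.
4. Measure the product fraction by HPLC and total nucleotide at 262 nm, using 10,000 per molar per centimetre. Absorbance alone can't distinguish the epimers. Check for UDP too, which inhibits many transferases.
5. Snap freeze one day's worth per tube near neutral pH and store at minus 80. Test a thawed aliquot before the holidays.
6. Use one acceptor batch, stay in the linear range and normalise to wild type in every run.

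Leftover UDP-glucuronic acid will now be constant, which is fine for ranking mutants, so save purified substrate for kinetics on the interesting few. If wild type still wanders by 20%, look at the transferase's storage and dilution.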